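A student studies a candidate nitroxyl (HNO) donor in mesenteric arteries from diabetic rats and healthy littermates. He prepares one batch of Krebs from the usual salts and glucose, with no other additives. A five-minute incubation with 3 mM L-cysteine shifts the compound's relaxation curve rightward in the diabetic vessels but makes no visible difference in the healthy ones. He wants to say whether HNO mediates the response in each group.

**1. Has he shown that the mediator differs between groups?**

He has not. His buffer lacks a metal chelator, and under that condition even the established HNO donor Angeli's salt can give this pattern. Diabetic arteries may show a severalfold shift while healthy ones show almost none, despite millimolar cysteine added minutes earlier. His diabetic result remains valid, but it cannot vouch for the healthy group. He should report that null as inconclusive and give the buffer composition. Copper-driven conversion of HNO to nitric oxide (NO) is the likely cause of such failures, although this has not been demonstrated.

**2. How should he repeat the experiment?**

Above all, he should include EDTA throughout, because it restores inhibition in healthy arteries. About 26 µM is customary. The evidence is limited to one donor in rat mesenteric arteries, and metal contamination varies, so he must verify that amount. In each group, he should record full curves to Angeli's salt alongside his compound, with and without 3 mM cysteine given five minutes ahead.

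Separate rings should receive 100 µM hydroxocobalamin for 15 minutes to test for NO, with DEA/NO as a reference that should shift about four- to eightfold. Resistance to hydroxocobalamin does not show that cysteine is working. ODQ suppresses responses to both HNO and NO, so it cannot decide between them.

**3. How should he read the new curves?**

He should calculate ΔpEC50 = control pEC50 − scavenger pEC50 and fold shift = 10^ΔpEC50, then give confidence intervals for ΔpEC50 and the change in maximum. A rightward shift counts even when relaxation remains complete, and a reduced maximum counts without a shift.

Within each group, inhibition of Angeli's salt alone argues against extracellular HNO, and inhibition of neither agent means a failed assay. Inhibition of both supports HNO without proving it, since cysteine can also inhibit sulfide donors.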